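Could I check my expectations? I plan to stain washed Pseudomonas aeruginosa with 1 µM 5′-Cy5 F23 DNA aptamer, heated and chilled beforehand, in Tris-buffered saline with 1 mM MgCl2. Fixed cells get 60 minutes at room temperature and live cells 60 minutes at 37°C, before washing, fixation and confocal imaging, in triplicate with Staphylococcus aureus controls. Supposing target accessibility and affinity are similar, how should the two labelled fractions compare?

With similar accessibility and affinity, the labelled fraction depends on whether both preparations see enough intact aptamer and retain it until imaging. A concentration of 1 µM is well above the nanomolar dissociation constants typical of useful aptamers, and an hour is ample for surface binding at either temperature. Any substantial loss of folding at 37°C would amount to a change in affinity, which the supposition excludes.

The main difference is that live cells can produce nucleases. P. aeruginosa can secrete DNase, magnesium supports such enzymes, and a 5′ dye does not protect the rest of the strand. However, washing removes the enzyme accumulated in the culture medium, and cells in nutrient-free saline should make little more in an hour. The probe is also in considerable excess. For an illustrative dissociation constant of 50 nM, destroying half of it would lower occupancy only from about 95% to 91%. Roughly 90% or more would have to disappear before many cells fell below the scoring threshold, which is unlikely with washed cells. The secreted nuclease of S. aureus is likewise largely washed away and needs calcium, which is not supplied.

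Bound aptamer could also dissociate while the live cells are washed and fixed. Both preparations undergo washing, though, and similar affinity gives no reason to expect very different losses. A moderate loss would dim positive cells before it changed their number. Brief, matched washes in the magnesium-containing buffer will limit this, with a final change to an amine-free buffer because Tris consumes formaldehyde.

The two labelled fractions should therefore be similar, and both should lie well above the S. aureus controls if F23 is selective as expected. Live cells may differ somewhat in brightness, but nothing in this procedure predicts a large drop in the proportion labelled.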